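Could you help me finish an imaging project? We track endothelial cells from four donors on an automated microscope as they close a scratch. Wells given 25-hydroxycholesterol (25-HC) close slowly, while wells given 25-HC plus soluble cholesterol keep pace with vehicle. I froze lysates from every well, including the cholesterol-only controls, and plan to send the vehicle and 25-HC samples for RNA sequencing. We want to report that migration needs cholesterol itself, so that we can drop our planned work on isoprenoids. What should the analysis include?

A quick write-up would exclude isoprenoids on the strength of wells in which their production may have resumed. Feedback predicts that extra cholesterol keeps SREBP-2 targets repressed, but soluble cholesterol given with 25-HC can restore their expression. The reason is unknown, and endothelial cells need their own check.

1. Sequence all four conditions. This is the change that matters most, because your two chosen groups say nothing about the rescued cells. For LDLR, HMGCS1, FDFT1 and DHCR7, divide normalised counts by the same donor's vehicle counts. Confirm that 25-HC lowers them, and see what cholesterol does alone.

2. Compare the combined wells with 25-HC alone. If migration recovers while those genes remain low, cholesterol probably bypasses the block. If the genes rebound, cholesterol supply, restarted synthesis and neutralisation of 25-HC all fit your movies.

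3. Inhibit the pathway another way. Titrate atorvastatin around 5 µM, with and without 250 µM mevalonate, and watch viability. Slowing that mevalonate reverses supports a need for pathway activity. Mevalonate may fail against 25-HC, which also represses later enzymes.

4. Keep the isoprenoid work. Test whether prenyltransferase inhibitors copy the statin, and whether farnesyl pyrophosphate or geranylgeranyl pyrophosphate reverses it. Try calcitriol for the vitamin D branch.

5. Assay cellular cholesterol before describing the cells as depleted. Bear in mind that a total can hide changes in individual membranes.

Should both expression and movement recover, write that cholesterol counteracted 25-HC and that migration tracked expression of the biosynthesis pathway. Any regulator that rebounds alongside them is only a candidate mediator. A claim about synthesis rates would need isotope tracing, and a comparison in delipidated serum would help show whether external lipids contribute too.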